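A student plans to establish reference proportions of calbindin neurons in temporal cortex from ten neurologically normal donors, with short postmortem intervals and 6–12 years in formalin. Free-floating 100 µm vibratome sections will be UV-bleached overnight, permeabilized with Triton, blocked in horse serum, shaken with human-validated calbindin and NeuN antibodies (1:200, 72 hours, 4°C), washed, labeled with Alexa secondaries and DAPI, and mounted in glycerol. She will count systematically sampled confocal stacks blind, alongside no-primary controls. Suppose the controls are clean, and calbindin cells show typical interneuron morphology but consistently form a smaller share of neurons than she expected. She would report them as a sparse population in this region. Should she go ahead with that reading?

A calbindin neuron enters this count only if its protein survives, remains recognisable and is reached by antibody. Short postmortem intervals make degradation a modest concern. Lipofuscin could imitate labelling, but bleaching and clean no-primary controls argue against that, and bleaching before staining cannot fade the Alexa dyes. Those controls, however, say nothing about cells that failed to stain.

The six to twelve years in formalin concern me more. Can one application of antibody saturate 100 µm of such densely cross-linked tissue? Validation in human samples does not establish that. Antibody must diffuse inward while binding removes it from solution, so three days could end with convincing interneurons at the faces of the section and faint or absent labelling inside. Antibodies differ in how well they penetrate, so I cannot assume that NeuN misses the same fraction. Wherever it outperforms calbindin, the share falls, and it would do so consistently because all ten brains had long fixation.

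This would be easy to mistake for epitope loss, but the two can be separated. Lost epitopes will not return with more antibody and time, whereas undersupplied cells should appear.

I would hold off on her reading and give adjacent sections one, two or three 72-hour rounds of freshly prepared primary, still at 1:200 and 4°C. She should then compare calbindin signal and counts through the depth of identically acquired stacks, looking for a central dip that fills in. If it does, she should recount using the fewest rounds that label evenly. Sparsity becomes credible only if the share stays low once extra rounds add no cells.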